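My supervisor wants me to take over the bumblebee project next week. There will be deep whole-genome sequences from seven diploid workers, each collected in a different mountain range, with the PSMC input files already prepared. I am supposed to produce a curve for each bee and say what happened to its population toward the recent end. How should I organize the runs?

I'll run each bee under `-p "4+25*2+4+6"`, `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`, with other options constant, and overlay the results. A lone run could pass off a one-interval artifact as a boom. Splitting the first interval can erase such spikes, yet in another species it also creates them, so the unsplit default stays in as a precaution. Where curves conflict, I'll present the least spiky alongside the others, without assuming it is the truest. Stubborn spikes will send me back to data quality. I'll leave peaks that appear and vanish uninterpreted, and describe the broad trends common to all three runs.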